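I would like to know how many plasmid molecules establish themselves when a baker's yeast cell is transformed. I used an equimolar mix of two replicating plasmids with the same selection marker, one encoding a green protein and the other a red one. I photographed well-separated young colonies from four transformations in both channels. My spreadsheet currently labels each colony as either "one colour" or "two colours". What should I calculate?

Each colony descends from a cell in which one or more plasmids began replicating, and it shows two colours only if both types succeeded. Mixed colonies can therefore be uncommon either because few molecules establish or because one type seldom does. An equimolar mix does not exclude the second explanation, and a strong imbalance can make a 50:50 calculation about twofold too low.

The essential job is to split your "one colour" column. For each transformation, tally green-only colonies as G, red-only as R and mixed as B, including any with differently coloured sectors.

The Poisson mean is λ = ln(1 + B/R) + ln(1 + B/G). Dividing the first term by λ gives green's share. Because selection removes cells with no plasmid, the average per transformant is λ/(1 − exp(−λ)).

Report all three values and bootstrap entire transformations, although four will give only a rough interval. Plasmids lost before detection are missed. Independent establishment is also an untested assumption here, so change the mixing ratio and check whether each colour's mean follows its input.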